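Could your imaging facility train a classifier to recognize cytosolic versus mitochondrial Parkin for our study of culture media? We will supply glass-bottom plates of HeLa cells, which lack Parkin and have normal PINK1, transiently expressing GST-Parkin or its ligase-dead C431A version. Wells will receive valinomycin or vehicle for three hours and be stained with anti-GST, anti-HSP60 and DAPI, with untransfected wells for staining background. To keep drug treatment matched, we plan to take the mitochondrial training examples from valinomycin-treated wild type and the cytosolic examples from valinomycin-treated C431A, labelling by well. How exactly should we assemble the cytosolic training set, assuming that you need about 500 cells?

Labelling by well requires nearly every treated C431A cell to have cytosolic Parkin. That is ordinarily a reasonable expectation. PINK1 phosphorylates the small amount of ubiquitin already on mitochondria, Parkin binds it, and Parkin's ligase activity then builds more binding sites. Without that amplification, visible recruitment is poor. HeLa cells have no endogenous Parkin to supply the missing activity, and untransfected wells cover antibody background.

But that expectation concerns Parkin that binds essentially as a monomer, and GST dimerizes. A GST-Parkin dimer has two phosphoubiquitin binding sites, so it could hold on to sparse sites much more tightly. C431A removes catalysis while leaving that binding intact, and three hours of valinomycin gives PINK1 ample time to act. I therefore see a real risk that this mutant accumulates on mitochondria. I cannot say how many cells would do so, but they would teach the classifier to call real recruitment cytosolic.

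Vehicle-treated wild type is a safer source because PINK1 stays low. The drawback is that valinomycin changes mitochondrial shape, so a classifier might learn drug exposure. I can limit that by giving it only measures of GST enrichment within the HSP60 mask relative to nearby cytoplasm, instead of raw images.

So yes, I would train it, but I would draw the 500 cytosolic examples from vehicle-treated wild-type wells, roughly 170 from each of three independent transfections, spread across the study media. I would take unsaturated cells above staining background, spanning the same expression range as the mitochondrial examples. Each cell in both classes should have its localization confirmed against HSP60 by someone blind to treatment, with ambiguous cells excluded. Treated C431A wells should stay out of training and be scored afterwards as an experimental condition.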